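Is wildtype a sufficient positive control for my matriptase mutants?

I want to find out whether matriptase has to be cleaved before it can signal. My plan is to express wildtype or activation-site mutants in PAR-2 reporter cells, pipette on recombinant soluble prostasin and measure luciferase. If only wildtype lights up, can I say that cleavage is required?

Adding soluble prostasin and trusting the wildtype control is the natural design, but that control only shows that your preparation stimulates a cleavable enzyme. In HEK293 cells, zymogen-locked R614Q looks dead under that treatment, although it signals when active, membrane-anchored prostasin and HAI-1 are coexpressed.

Supply prostasin as a full-length plasmid instead. Per well of a 24-well plate, use 100 ng each of active prostasin, matriptase, HAI-1 and PAR-2, with 50 ng of serum response element firefly reporter and 20 ng of Renilla. Keep HAI-1 equal throughout, and define background with catalytically dead S805A matriptase, inactive S238A prostasin and each protease by itself.

Is that sure to work? For R614Q in HEK293 cells, you can count on it as a way to detect activity, though the induction is modest. Whether other activation-site mutants or cell lines give the same false negative isn't established, so a signal there isn't promised. Make coexpression your default for them too, and run it before you write that cleavage is required.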